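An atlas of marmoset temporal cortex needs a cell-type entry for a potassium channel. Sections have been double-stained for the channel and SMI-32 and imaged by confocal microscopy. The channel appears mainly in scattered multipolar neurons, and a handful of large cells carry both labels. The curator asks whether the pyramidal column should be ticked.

Suppose SMI-32 labels P pyramidal cells and M multipolar probable interneurons, with fractions p and m expressing the channel. The pyramidal share of double-labeled cells is then pP/(pP + mM). If p is zero, that share is zero, however much P exceeds M. Overlap therefore cannot justify even "putatively pyramidal."

To establish that p exceeds zero, require both pyramidal somata with dominant apical dendrites toward the pia and channel overlap with neurogranin under unchanged channel staining. Evidence for the multipolar exceptions is qualitative and from macaques, so let these checks decide in marmosets.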